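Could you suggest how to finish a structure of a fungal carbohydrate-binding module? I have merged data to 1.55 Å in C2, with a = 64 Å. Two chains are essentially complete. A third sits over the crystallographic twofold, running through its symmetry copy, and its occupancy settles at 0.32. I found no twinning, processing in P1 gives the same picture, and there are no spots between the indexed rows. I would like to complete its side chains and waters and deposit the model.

Build that chain in an artificial, ordered cell of triple length. Your present map shows it at a third of normal strength on top of its mate, so contouring lower will only tempt you to give it the mate's side chains and waters. You have already excluded the problems that need other treatment.

1. Find the axis along which three sites can hold one orientation, the opposite orientation and a gap without clashes. I will assume a. Confirm that the C2 operators generate this arrangement.

2. Add copies of both finished chains shifted by 64 and 128 Å along a. Place the third chain once, clear of its mates. Set all chains to occupancy 1.

3. Use REINDEX to transform the merged data to (3h, k, l), giving a = 192 Å, and put the model in that cell. Completeness will drop to a third.

4. Give every possible reflection in the new cell a free-R flag, whether you measured it or not, and retain the existing flags. Everything depends on this, because REFMAC5 will then insert calculated structure factors for the missing 2mFo−DFc terms. Without those terms, the map still shows both orientations together.

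5. Work in Coot at about 1.5σ, equivalent to 0.5σ previously. Correct the third chain and one copy of each other chain, and add solvent. Each round, recreate the shifted copies from the corrected ones, refine with NCS restraints, and validate geometry and rotamers thoroughly. Difference peaks will repeat every 64 Å, so assign them by chemistry and contacts.

6. Return to the 64 Å cell and delete the duplicates. Set the third chain and its solvent to 0.33, leaving the others full. Run REFMAC5 once against the original data and deposit that model, describing the disorder and supplying the supercell coordinates and map coefficients.

You gain no observations, so built features will look too convincing and unbuilt ones too faint. Experience is limited to one structure near your resolution, so let the final R-free and difference map be your check.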